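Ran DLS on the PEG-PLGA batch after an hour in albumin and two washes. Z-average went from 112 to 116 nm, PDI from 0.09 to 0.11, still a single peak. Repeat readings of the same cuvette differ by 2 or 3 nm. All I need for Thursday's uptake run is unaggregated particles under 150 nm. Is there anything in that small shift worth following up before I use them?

No, go ahead and use them on Thursday. At 116 nm, with a PDI of 0.11 and a single peak, they comfortably meet your requirements.

The 4 nm shift is barely larger than your repeat variation, and a PDI change of 0.02 is ordinary measurement scatter. A little adsorbed albumin or the loss of some smaller particles during washing could contribute, but neither would change your decision. DLS is heavily weighted towards large particles, so meaningful aggregation would normally produce a much bigger rise in both numbers or a second peak.

Keep them at 4 °C, protected from light if they're labelled, and don't freeze them. On the day, resuspend by gentle pipetting and dilute into warm medium just before dosing. If you dose by mass, use the concentration after washing, since two washes usually cost some material.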